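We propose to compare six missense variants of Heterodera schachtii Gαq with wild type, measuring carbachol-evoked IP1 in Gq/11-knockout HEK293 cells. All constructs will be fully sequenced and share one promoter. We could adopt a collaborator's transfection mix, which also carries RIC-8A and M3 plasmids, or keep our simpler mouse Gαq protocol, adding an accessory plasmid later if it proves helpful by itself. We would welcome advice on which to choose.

Reviewer's comment: Stray cloning mutations are the usual objection to a variant panel, but full sequencing answers it.

My concern is that the second option lets conditions established for a vigorous responder decide whether other proteins work. When everything falls beneath the detection limit, real differences disappear. In cytometry, an antibody that separates two forms of the receptor CD16A on donor cells can fail to separate them on engineered lines, probably because those carry too little receptor.

Here wild type and variants could all sit at background, so harmless substitutions would be indistinguishable from crippling ones. Your fallback could then reject both accessory plasmids in turn.

I recommend the collaborator's mix. This nematode Gαq can be silent where mouse Gαq responds, and RIC-8A and extra M3 can be jointly necessary although neither helps alone. Separate limits on folding and coupling are a plausible explanation. Use 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg vector per 10 cm dish.

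Because the evidence across labs is inconsistent, first test wild type with both additions, each and neither, against matching transfections without Gαq. Require a dose-dependent excess over control in three independent transfections before scoring any variant.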